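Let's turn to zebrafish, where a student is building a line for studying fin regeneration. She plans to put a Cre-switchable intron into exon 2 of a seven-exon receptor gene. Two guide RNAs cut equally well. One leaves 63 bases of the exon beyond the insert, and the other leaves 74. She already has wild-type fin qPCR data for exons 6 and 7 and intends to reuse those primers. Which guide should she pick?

Divide both numbers by three. Sixty-three goes evenly and seventy-four doesn't, so she should favour seventy-four, after checking that removing those bases brings up an early stop.

Why imagine removing them? She is introducing a strong splice donor, and Cre leaves it in place. It can reach over the remainder of exon 2 and land on exon 3, taking the cassette's stops out as well. At a susceptible locus, some messages go that way without Cre, and practically all do with it. Lose 63 bases and the receptor may still signal.

Now think about her primers. Exons 6 and 7 are present either way, so a damaged allele could look perfect. She needs a second assay joining the end of exon 2 to exon 3. She runs both on wild-type, unswitched and switched fish, and calculates 100 × 2^(−ΔΔCt) with wild type as the calibrator. If the new assay falls below the old one, she suspects skipping and sequences products running from exon 1 into several later exons.

Will it happen in her fish? The evidence is thin and inconsistent across alleles, so she has to look, and so will you.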